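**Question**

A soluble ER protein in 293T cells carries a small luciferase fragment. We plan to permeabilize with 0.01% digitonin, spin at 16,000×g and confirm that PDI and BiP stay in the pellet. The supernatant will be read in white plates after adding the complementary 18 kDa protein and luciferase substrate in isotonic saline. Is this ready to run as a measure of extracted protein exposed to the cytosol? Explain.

**Model answer**

The plan assigns a location from what is recovered in a fraction. That overcounts when a neighbouring compartment comes along and its contents register in the assay.

A blot would meet both conditions. Transport vesicles remain in a 16,000×g supernatant even when PDI and BiP pellet, and SDS opens them, making the band an upper bound on free protein.

Here the second condition is missing. Light requires the tag to meet an added protein that cannot cross a membrane, and saline opens no vesicles. Enclosed cargo stays dark, so the readout itself establishes accessibility.

The plan is ready. Permeabilize for 10 minutes on ice, spin for 10 minutes, check the ER markers and read the supernatant as proposed.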